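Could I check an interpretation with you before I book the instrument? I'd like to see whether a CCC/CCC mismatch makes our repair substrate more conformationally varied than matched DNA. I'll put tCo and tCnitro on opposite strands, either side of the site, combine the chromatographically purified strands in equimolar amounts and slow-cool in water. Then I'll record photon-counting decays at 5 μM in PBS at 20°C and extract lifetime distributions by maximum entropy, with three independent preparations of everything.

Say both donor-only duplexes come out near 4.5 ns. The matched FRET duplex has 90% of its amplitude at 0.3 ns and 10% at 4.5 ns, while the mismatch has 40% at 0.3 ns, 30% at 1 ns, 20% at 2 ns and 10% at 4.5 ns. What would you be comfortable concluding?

Against a 4.5 ns donor, your 0.3, 1 and 2 ns components correspond to FRET efficiencies of about 93%, 78% and 56%. The matching donor-only lifetimes make it unlikely that the mismatch creates the intermediate components by quenching tCo directly.

Equimolar mixing can leave some donor strand unpaired, and that could resemble a severely distorted duplex with no FRET. A roughly 10% excess or shortfall of working acceptor is plausible and could explain your whole 4.5 ns component. However, that component is the same in both samples, and a donor without an acceptor should remain long-lived. To explain the difference, free strand would have to supply half the mismatch amplitude and decay at 1–2 ns, which is implausible with your stoichiometry and controls.

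Maximum entropy can also split or merge neighbouring lifetimes, so the 1 and 2 ns peaks could represent a continuum. That affects how many states you can name, but it would hardly move half the amplitude away from 0.3 ns in well-fitted decays.

I'd be comfortable concluding that the mismatch makes the DNA more conformationally heterogeneous. Matched DNA has one dominant probe geometry, whereas about half the mismatch amplitude, or 56% excluding the unquenched component, comes from other geometries that persist for nanoseconds or longer. I'd leave the shared 10% out of the structural interpretation. Because these probes report orientation as well as distance, I wouldn't assign particular bends, twists or flipped bases from the lifetimes alone. Go ahead and book the instrument.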